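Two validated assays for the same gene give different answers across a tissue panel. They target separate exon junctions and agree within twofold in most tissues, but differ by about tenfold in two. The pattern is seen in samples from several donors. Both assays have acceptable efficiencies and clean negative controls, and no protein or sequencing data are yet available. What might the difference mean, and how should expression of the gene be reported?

The likeliest explanation is that those two tissues express a different mix of transcripts. A skipped exon, alternative promoter or alternative 3′ end could remove one junction while leaving the other. If the more 3′ assay is higher, an internal promoter may be responsible. Even an antisense lncRNA's promoter can fire both ways, making a sense RNA that splices onto the remaining exons. Consistency across donors argues against a polymorphism under a primer, though it does not establish that a different protein is made.

Two technical causes deserve a check. Degraded RNA, which can be tissue specific, penalizes the more 5′ assay, especially with oligo(dT) priming, so compare RNA integrity and repeat with random primers. The higher assay could also be detecting a paralog expressed in those tissues, which Sanger sequencing of its product should reveal. Confirm too that the lower signal is within the quantifiable range.

The quickest start is to map both assays onto annotated transcripts on both strands and, for human tissues, inspect GTEx junction counts. Then run RT-PCR across the region in both discordant tissues and one concordant tissue, and sequence the bands. If that shows nothing, use 5′ and 3′ RACE, since flanking primers miss alternative ends. If you find an internal start, measure the full-length form with a forward primer upstream of it.

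Meanwhile, report each assay separately, labeled by junction and transcript accession and normalized to reference genes stable across the panel. Show the efficiency-corrected ratio for each tissue with individual donors plotted. Do not average the assays or call either total expression, and describe the difference as consistent with tissue-specific transcript usage.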